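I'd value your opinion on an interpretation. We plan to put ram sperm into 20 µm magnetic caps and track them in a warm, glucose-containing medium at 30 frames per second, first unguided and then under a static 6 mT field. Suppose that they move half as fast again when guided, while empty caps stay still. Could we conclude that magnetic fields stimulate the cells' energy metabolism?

Your treatment changes how the swimmer is held, while your readout is only how fast it travels. The shape of a beating filament emerges from its internal motors, its elasticity and the constraints on it. Alter a constraint, and it may cover more ground with no direct stimulation of its chemistry.

In your experiment, the field resists rotation of the cap and hence of the head. Stationary empty caps would argue against magnetic pulling, but would leave this mechanical route open. You could end up crediting metabolism with a change of stroke.

In capped bull sperm, steady fields of 5–10 mT can raise speed about 1.6-fold through greater distance per beat, with frequency unchanged. A waveform altered by reduced head yaw is the likely explanation, though it is inferred. Ram sperm may behave similarly, so your result would not establish a metabolic effect.

Film both conditions at about 500 frames per second, since 30 is too slow to resolve the beat reliably. Smooth positions over 0.1 seconds for speed, obtain frequency from tail curvature, and divide speed by frequency. Include uncapped cells at both field settings. If restraint is acting as suspected, only the capped cells should speed up, and they should do so by going farther on each beat.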